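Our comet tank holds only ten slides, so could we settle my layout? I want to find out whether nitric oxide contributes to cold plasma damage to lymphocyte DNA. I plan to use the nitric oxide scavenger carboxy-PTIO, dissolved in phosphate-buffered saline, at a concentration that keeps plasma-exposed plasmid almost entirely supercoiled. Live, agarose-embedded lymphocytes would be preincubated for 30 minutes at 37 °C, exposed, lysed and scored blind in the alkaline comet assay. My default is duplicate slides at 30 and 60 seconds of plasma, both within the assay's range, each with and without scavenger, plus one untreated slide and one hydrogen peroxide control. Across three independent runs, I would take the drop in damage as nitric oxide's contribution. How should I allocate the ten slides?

The default uses eight exposed slides and two controls, leaving none for scavenger alone. If carboxy-PTIO damages DNA during preincubation, that could mask protection, so it needs a slide, though findings on whether it does are mixed. Before allocating any, though, I need to know what a drop would mean.

Could the cells exhaust the scavenger in 30 minutes? Ten thousand lymphocytes occupy about 2 nanolitres and hold tens of picomoles of reductant. An illustrative 100 microlitres at 100 micromolar contains 10 nanomoles of scavenger, so bulk depletion looks unlikely even with metabolic recycling.

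The plasmid result bothers me more. Plasma generates hydroxyl radicals and other oxidants that nick DNA, while nitric oxide itself barely cuts it. Removing only nitric oxide should leave that oxygen-driven damage, yet this concentration prevents nearly all nicking. Either almost everything passes through products such as peroxynitrite, or the scavenger is intercepting other species.

The rates favour the second reading. Carboxy-PTIO reacts with nitric oxide at around 10^4 per molar per second, whereas I expect at least 10^9 with hydroxyl radicals, and it also reacts with superoxide. Damage could therefore fall substantially with no nitric oxide involvement. Neither three runs nor a scavenger-only slide would expose that.

I need a comparator with similar general radical chemistry that does not trap nitric oxide. An ordinary nitroxide such as 3-carboxy-PROXYL, at the same concentration, is reasonable and carries the same charge. Similar protection would leave the drop unattributable to nitric oxide, while clearly greater protection by carboxy-PTIO would support a role. The match is imperfect, and carboxy-PTIO turns nitric oxide into reactive nitrogen dioxide, so even that difference would not be a numerical share.

Both exposure times are within range, so I can give up one to make room, keeping 60 seconds for its larger expected signal.

In each of the three runs, I would use two slides for plasma alone, two for plasma with carboxy-PTIO and two for plasma with carboxy-PROXYL. The remaining four would be one untreated, one with each compound alone and one with hydrogen peroxide. I would count only protection beyond the comparator's as evidence that nitric oxide contributes.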